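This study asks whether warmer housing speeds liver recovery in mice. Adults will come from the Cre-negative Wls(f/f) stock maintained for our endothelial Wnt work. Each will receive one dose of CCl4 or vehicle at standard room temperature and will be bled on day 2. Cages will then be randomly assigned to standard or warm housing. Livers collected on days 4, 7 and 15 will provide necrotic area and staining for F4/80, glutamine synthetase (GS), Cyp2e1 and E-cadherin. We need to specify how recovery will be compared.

**Rationale.** A recovery comparison can mislead when one group has lost endothelial Wls before receiving CCl4. Such animals may sustain no detectable injury despite retaining some Cyp2e1, and studying their repair requires postponing deletion until after dosing. Our animals carry no Cre, so their floxed Wls alleles remain functional. They will all have normal endothelial Wnt secretion and the same housing when dosed. We will therefore use a standard randomized comparison with the schedule as written.

**Analysis steps.**

1. We will summarize day 2 ALT/AST by assigned group as the routine check on dosing. We expect clear elevations after CCl4 relative to vehicle.
2. A reader blinded to housing will score the same lobe from every mouse, using a fixed rule to select central veins. Necrosis will be expressed as necrotic area divided by total tissue area examined.
3. The reader will also measure perivenous F4/80 staining and the fraction of tissue positive for GS, Cyp2e1 and E-cadherin. Vehicle mice housed at the same temperature will supply the reference values.
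4. Fields will be averaged within each mouse. Because temperature is assigned by cage, the model will include cage as a random effect.
5. The primary outcome will be the necrotic fraction remaining on day 4 in CCl4-treated mice. We will model it against housing, with log day 2 ALT as a baseline covariate, and report the difference with its 95% confidence interval.
6. Marker domains will be secondary outcomes, modeled against housing, dosing, day and their interactions. Zonation should be nearly restored by day 7 under standard housing. E-cadherin near central veins on day 4 will be treated as normal, and only its persistence will be scored as a defect.

**Interpretation.** Less remaining necrosis in the warm group, supported by earlier return of normal zonation, will be read as faster recovery.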